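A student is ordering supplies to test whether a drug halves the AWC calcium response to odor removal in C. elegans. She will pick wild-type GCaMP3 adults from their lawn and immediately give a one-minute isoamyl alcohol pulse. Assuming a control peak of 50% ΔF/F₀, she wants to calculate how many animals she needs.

**What control response should she assume?** She should expect a mean near zero. Recent feeding can effectively switch this response off, so even a reduced peak is too optimistic.

**Would more animals rescue the design?** No, because an absent response leaves the drug nothing to halve. She must first hold all groups on food-free plates for a matched time.

**Where should her numbers come from?** Laboratories report mixed results, so she should pilot fed worms alongside several starvation intervals, then use the mean and variance from the shortest interval giving reliable responses.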